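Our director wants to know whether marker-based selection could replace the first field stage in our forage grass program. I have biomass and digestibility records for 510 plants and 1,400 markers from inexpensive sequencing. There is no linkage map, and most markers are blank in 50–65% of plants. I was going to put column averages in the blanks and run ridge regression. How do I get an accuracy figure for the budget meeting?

Column averages could understate what selection can deliver, so test an alternative before quoting a figure.

1. Copy the average-filled matrix, excluding traits. Visit markers in order of increasing missingness, replacing each one's original blanks with continuous predictions from a 100-tree regression forest trained on its real calls, with the remaining markers as inputs.
2. Repeat for at most ten rounds. If sum((new − old)²)/sum(new²) goes up, stop and use the round before. Expectation maximization is a much faster fallback.
3. Cross-validate ridge regression on both matrices, reusing the same repeated splits. Score biomass and digestibility separately, and within subpopulations, since structure can inflate accuracy.
4. Bring each trait's better predictive correlation to the meeting, with the baseline and variation across splits, to weigh against field testing's accuracy and cost.

Let step 3 choose the imputer. A forest can score almost zero R² on deliberately hidden genotypes and still improve trait prediction, possibly because weak clues about relatedness add up across markers. Data as sparse as yours tend to show both the poorest recovery and the largest benefit, though your own benefit could be small or absent.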